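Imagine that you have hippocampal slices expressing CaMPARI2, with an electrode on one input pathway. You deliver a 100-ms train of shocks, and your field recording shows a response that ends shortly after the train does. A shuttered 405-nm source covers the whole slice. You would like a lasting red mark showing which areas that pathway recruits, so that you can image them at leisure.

When should the shutter open? Most of you will say immediately, before the calcium drains away. Yet the best moment for conversion tends to come well after a brief burst has finished. Open at 250 ms and you should expect a dimmer, more erratic mark than at 500-750 ms after the stimulus. The likely explanation, still unproven, is that calcium accumulation and the protein's change of state both take time.

So begin with a 250-ms flash starting 750 ms after train onset, and build up signal over many well-spaced repeats. In control slices, use identical trains and flashes, but close the shutter just as each train starts. Divide each area's red/green ratio by its median in controls, and take the base-two logarithm.

These numbers are borrowed from fish, and laboratories do not all agree. Test them on your own rig with onsets of 250, 500, 750 and 1,000 ms, about ten slices apiece. Keep whichever labels a preselected target area strongly and reliably. If the mark is faint, examine your timing before you turn up the lamp.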